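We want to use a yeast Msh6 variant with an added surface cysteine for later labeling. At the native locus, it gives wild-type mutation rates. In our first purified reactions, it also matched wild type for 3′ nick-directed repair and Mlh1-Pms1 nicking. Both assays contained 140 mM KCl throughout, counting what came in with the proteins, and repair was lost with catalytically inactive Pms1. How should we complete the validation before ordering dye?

Repair and nicking measurements describe a mutant only at the salt concentration in the tube. Near 100 mM KCl, a variant that activates Mlh1-Pms1 poorly can look normal, even in endonuclease-dependent repair. A pass obtained there, or a conflict with genetics, calls for matched comparisons at lower and higher salt.

Your reactions already contained a true total of 140 mM in both assays, so permissive low salt did not produce your result. The cells agree as well. Go ahead with ordinary replication in the buffer you have.

1. Measure the concentrations of variant and wild-type complex by the same method, and use equal amounts. Continue accounting for storage buffer whenever a stock changes.
2. Retain the Exo1 level that makes your repair depend on Mlh1-Pms1. With a new lot, begin around 0.2 nM against 5 nM substrate and recheck the dependence.
3. Warm substrate, Msh2-Msh6, Mlh1-Pms1, RFC and PCNA to 30 °C for ten minutes in the presence of ATP, 4–5 mM magnesium and 0.5 mM manganese. Introduce the remaining components and let repair proceed for two hours.
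4. In parallel, run thirty-minute incision reactions containing no Exo1, RPA or polymerase. Resolve them under denaturing conditions and probe the originally nicked strand.
5. Bring each comparison to at least three independent experiments, with blanks lacking Msh2-Msh6. Express activity as (variant − blank)/(wild type − blank), and give its variability and the KCl concentration.

If both ratios stay close to one, describe the variant as indistinguishable from wild type at 140 mM KCl and order the dye. Include the mutation rates, since no salt concentration guarantees that a purified assay tests everything cells require. Attaching the dye creates a different protein that your strain has not tested, so validate the conjugate separately once you have it.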